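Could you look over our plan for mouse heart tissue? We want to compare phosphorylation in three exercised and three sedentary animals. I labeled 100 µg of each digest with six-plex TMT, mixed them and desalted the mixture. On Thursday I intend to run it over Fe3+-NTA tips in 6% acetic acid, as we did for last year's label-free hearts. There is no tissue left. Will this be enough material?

It may well be, but change the loading solution first. With TMT attached, phosphopeptides can fail to stick in 6% acetic acid, so last year's yields are a poor guide. You could lose sites without seeing anything odd in purity or between-animal ratios.

Make 0.5% acetic acid from 250 µL of glacial acid and water to 50 mL, and confirm a pH close to 3. Use it both to condition the tip and to dissolve the peptides. After binding, wash with 80% acetonitrile containing 1% trifluoroacetic acid, then with the loading solution. Release the peptides with 200 mM ammonium dihydrogen phosphate and desalt them.

This advice rests on human cell material, so verify it for heart with two small, equal aliquots, one per buffer. Look at phosphopeptide numbers, purity and the areas of precursors common to both. Keep the flow-throughs and washes, dry and desalt them, and repeat the enrichment at 0.5%. With first and second eluate areas E and F, E/(E+F) approximates recovery, although it overlooks peptides that never bind. Scale your customary input by unlabeled recovery over labeled recovery to see whether you have enough.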